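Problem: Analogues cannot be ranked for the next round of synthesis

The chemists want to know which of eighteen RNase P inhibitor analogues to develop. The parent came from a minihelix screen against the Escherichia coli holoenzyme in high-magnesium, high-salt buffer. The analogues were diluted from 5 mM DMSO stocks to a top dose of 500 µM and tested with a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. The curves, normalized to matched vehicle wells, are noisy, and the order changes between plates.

Establish how much DMSO the mimic assay tolerates before ranking anything, and be ready to remake the series in PEG 200. RNase P can cope with 30% DMSO on a minihelix at high Mg²⁺ and salt, but its limit can be around 2% with a pre-tRNA-like substrate in leaner buffer. Your controls may therefore be barely active. Calling them 100% conceals this, and extra replicates will not restore the lost signal.

1. Leave out the compounds and measure initial rates at 0, 0.5, 1, 2, 5 and 10% DMSO, using the exact substrate and buffer intended for ranking. A level passes if its rate divided by the solvent-free rate is close to one.
2. Work out the solvent load as 100 × top dose / stock concentration. Here, 100 × 0.5 mM / 5 mM gives 10%.
3. If 10% fails, change the stocks. A 2% ceiling would require 25 mM. If the analogues will not dissolve that well, take fresh solids into PEG 200, which can be usable at 10% final. Verify solubility, repeat step 1 with PEG, and use one solvent level for the whole series.
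4. Record a time course in that solvent and choose readings from its linear portion. Put solvent-free wells beside the vehicle wells on every plate.
5. Repeat the curves, including the parent, and check cleavage and inhibition by denaturing gel to exclude fluorescence artifacts.
6. Before committing to synthesis, test the leaders for direct binding and dose-dependent substrate displacement, and check whether they simply bind the substrate RNA.

Do not fill gaps in the ranking with minihelix values, because IC₅₀ can move severalfold or more in either direction between assays. The solvent limits come from only a handful of bacterial systems. If 10% DMSO passes step 1, your stocks can stay and the scatter has another source.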